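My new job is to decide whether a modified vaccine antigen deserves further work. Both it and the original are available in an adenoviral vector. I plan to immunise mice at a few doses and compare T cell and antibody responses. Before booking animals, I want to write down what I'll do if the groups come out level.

My instinct would be to drop the modified antigen, but that could discard a useful one. In mice, a variant with no clear edge in adenovirus across doses can outperform wild type as mRNA, for both T cells and antibodies. As adjuvanted protein, it can raise stronger antibody responses. This is known for a HERV-K envelope point mutant, and with my antigen a level result leaves the question open.

So I need a dose low enough that the original's response clearly drops. Separation there would let me rank them. Failing that, I need a second format.

I'll use mRNA in lipid nanoparticles, with about ten mice per construct. The prime and the boost will each be 1.5 µg intramuscularly, in 100 µL shared between the hind legs. My readouts will be ELISA and splenic T cells making both IFN-γ and TNF-α after 5 hours with peptide. Lower overall responses are expected, so I'll judge mRNA against mRNA.

My written rule is that a level result sends both antigens into that experiment.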